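A process that handles many sequences together can consistently lose some of them. Genome assembly from short reads illustrates this in bacteria with very high or low GC content. Whole clusters can vanish despite ample data, perhaps through library bias or merged repeats. Completeness has to be checked by another route, such as independent long-read assembly, because depth cannot guarantee it.

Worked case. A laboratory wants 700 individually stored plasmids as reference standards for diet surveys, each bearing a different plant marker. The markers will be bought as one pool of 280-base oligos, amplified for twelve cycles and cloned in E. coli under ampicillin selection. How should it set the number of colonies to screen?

The markers face a shared passage in which some may fall behind. They correspond to the gene clusters, cloning to assembly, and screening effort to sequencing depth. An estimate made before that passage could promise standards that scarcely exist on the plates.

Cloning can severely skew even balanced pools of uniform length, for undetermined reasons, so amplicon frequencies give a best case. Scrape many more transformants than will be screened, reserve sister plates, and sequence the plasmids with minimal amplification.

Expected recovery after N picks is the average, over all 700 markers, of 1 − (1 − u·p·q)^N. Here p is the plated frequency, zero if undetected, q is the sequence-perfect fraction, and u is the fraction of picks that are pure and readable. Estimate q and u from pilot clones, and choose N from the curve. If it levels off short of the target, remake the missing markers as a smaller pool, since additional screening will rarely find them.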